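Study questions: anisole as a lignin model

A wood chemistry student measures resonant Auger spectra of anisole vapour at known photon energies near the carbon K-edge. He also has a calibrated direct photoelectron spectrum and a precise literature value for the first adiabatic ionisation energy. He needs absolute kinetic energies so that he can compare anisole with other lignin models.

**Why might the literature origin be a poor anchor?**

Core-excited nuclear motion redistributes vibrational intensity and can hide it. Picking an excited level instead makes kinetic energies too high.

**Which band should he trust?**

He should overlay resonant and direct bands at matched resolution and choose the one whose envelope changes least while retaining a clear peak. Stability outweighs sharpness.

**How does he correct each spectrum?**

He adds (hν − BE_ref) − KE_ref to its axis, where KE_ref is that peak's measured position and BE_ref is the same feature's binding energy in the direct spectrum.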